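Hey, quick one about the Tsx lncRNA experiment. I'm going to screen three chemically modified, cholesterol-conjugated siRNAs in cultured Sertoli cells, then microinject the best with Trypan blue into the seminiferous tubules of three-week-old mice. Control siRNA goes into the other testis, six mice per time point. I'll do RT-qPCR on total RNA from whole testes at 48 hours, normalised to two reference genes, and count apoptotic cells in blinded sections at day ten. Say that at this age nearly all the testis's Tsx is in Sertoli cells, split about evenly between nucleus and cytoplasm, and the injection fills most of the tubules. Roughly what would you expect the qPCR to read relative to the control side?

A Sertoli cell in a filled tubule meets the siRNA at its luminal surface within minutes. Cholesterol promotes uptake, and over the following hours a small fraction escapes from endosomes and loads into Argonaute. The modified duplex should persist well beyond 48 hours, leaving ample time to cut cytoplasmic Tsx.

Meanwhile, the nucleus keeps transcribing Tsx, and molecules retained there are much less exposed. Nuclear RNA interference can occur, but it is variable, and destroying exported transcripts does not itself drain the nuclear pool. At harvest, total RNA extraction mixes both pools. Since half the starting signal is nuclear, even perfect cytoplasmic clearance in every tubule would leave about 0.5 of control. Reaching 0.2 would require removing at least 60% of nuclear Tsx as well, which cannot be assumed.

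As a rough estimate, if 80% of Sertoli cells receive an effective dose and lose 80% of their cytoplasmic Tsx, the total loss is 0.5 × 0.8 × 0.8, or about 32%. Other testicular cells contribute too little Tsx to mask that change.

The cell also experiences injection pressure and dye, and its neighbouring germ cells could begin dying, altering the reference RNA. However, the other testis receives the same handling, and Tsx-specific cell loss would have to be substantial within two days to shift the ratio much. That is unlikely.

The qPCR should therefore read roughly 0.6 to 0.7 of the control side, a shift of only about half to three-quarters of a cycle, with a floor near 0.5 unless nuclear Tsx is also hit. That modest result could reflect excellent delivery, while unchanged apoptosis at day ten would not exclude a nuclear function. Fractionation or RNA FISH during the culture screen would show which pool is lost, and an RNase H gapmer is the better tool if the nuclear pool must go.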